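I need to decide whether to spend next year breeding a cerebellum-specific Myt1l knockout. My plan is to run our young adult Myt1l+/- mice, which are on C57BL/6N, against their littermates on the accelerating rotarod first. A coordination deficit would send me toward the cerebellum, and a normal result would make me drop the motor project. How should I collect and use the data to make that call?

A rotarod score builds up in stages. The mouse walks, may get carried around while gripping the rod, and then stays on for some further time before dropping. In these heterozygotes, the shortfall comes mainly after the first full ride.

That undermines both branches of my plan. If I ended trials at that ride, I could abandon a real phenotype. If I timed only the drop, I could spend a year on a coordination defect I had never demonstrated.

Instead I'll let each trial reach a fall or 300 seconds, keeping the first-ride time, the final time and the number of rides. Trials with no ride get marked, with the final time used twice. Comparing both times across genotypes will locate the gap, and I'll treat the walking stage as intact only if its confidence interval rules out an important loss.

Locating the gap won't explain it. If it vanishes in sex- and weight-matched mice, I'll pursue weight. Otherwise I'll test grip and beam walking, and hold the breeding order until those results are in.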